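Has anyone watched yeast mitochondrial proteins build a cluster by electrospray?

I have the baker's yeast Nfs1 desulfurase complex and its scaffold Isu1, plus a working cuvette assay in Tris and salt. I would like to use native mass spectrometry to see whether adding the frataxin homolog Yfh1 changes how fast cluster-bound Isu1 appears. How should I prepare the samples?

Best answer: Nearly everyone would begin by desalting into ammonium acetate and tuning for clean peaks. However, acetate inhibits assembly by the bacterial counterparts, IscS and IscU, and a suppressed desulfurase could distort the apparent effect of Yfh1.

For the bacterial pair, the choice is 200 mM ammonium formate, pH 8.0, although even that performs below Tris/NaCl. This evidence does not establish what yeast proteins will do, so let an activity assay decide.

Run your anaerobic cuvette reaction in formate, acetate and your Tris buffer, matching pH and reactant concentrations and using zinc-depleted Isu1. Include samples with and without Yfh1. Read absorbance at 456 nm, divide by scaffold concentration and path length, and express each initial slope relative to its Tris counterpart. Take the volatile buffer that best preserves both activity and any Yfh1 response.

Next, infuse a newly started reaction, record the dead time and check that the cluster-bound fraction follows the optical time course. Avoid compensating with extra desulfurase, which can bury the product among sulfur adducts. Quote rates only as comparisons within your chosen buffer.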